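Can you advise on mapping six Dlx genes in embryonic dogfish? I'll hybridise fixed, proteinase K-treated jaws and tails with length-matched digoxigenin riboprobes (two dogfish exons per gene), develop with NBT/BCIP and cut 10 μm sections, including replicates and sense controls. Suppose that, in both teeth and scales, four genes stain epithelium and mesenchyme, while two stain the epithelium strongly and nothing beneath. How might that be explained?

Blank mesenchyme might suggest two poorly labelled or poorly hybridising probes, but both stain the adjacent epithelium strongly, so they work. A probe recognises the same target sequence in either layer, and the other four show that the mesenchyme is accessible and retains its RNA. With clean sense controls and consistent replicates, the difference reflects expression, with those two transcripts absent or below detection in mesenchyme at these stages.

Dlx genes arose by duplication, and their enhancers can diverge. These two may have lost an ancestral mesenchymal activity, perhaps tolerated because the other four cover it, or the four may have gained one. Teeth and scales are both odontodes, in which epithelium helps govern shape and enameloid formation while mesenchyme makes dentine.

The likeliest explanation is that the six genes have diverged in their tissue-specific regulation, with all six deployed in epithelium and four in mesenchyme, and that teeth and scales use this same developmental programme, as expected if they are serially homologous.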